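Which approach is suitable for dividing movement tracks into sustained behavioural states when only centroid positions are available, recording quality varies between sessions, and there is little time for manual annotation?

A hidden Markov model is the usual best choice, because it needs no labels and accounts for states persisting over time. For frame-by-frame tracks, use Student's t emissions, since Gaussians let single outliers force switches, even after log transformation.

1. Resample to a common interval at which movement clearly exceeds jitter, leaving gaps as missing.
2. Use speed and acceleration, transformed by asinh(value/noise), plus a reversal flag. Turning angle is unreliable at low speed.
3. Fit two or three states from several starting values, with five degrees of freedom, shared covariance and a small fixed switching probability. Vary and report that probability, since it affects bout durations.
4. Pool sessions, but include recording quality as a covariate so that noise isn't mistaken for movement.
5. Check a dozen short clips against the decoded states, including your worst sessions.

For coarser tracks, gamma step lengths and von Mises angles in momentuHMM remain standard. If states still flicker, a hidden semi-Markov model lets you model their durations explicitly. For simply separating moving from resting, separate start and stop speed thresholds with a minimum bout length are often enough.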